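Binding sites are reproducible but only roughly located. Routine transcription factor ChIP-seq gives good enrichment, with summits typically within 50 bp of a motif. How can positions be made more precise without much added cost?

The cheapest improvement is to reanalyse the reads you have, then use shorter fragments and paired-end sequencing next time. Summits within 50 bp of a motif are normal for ChIP-seq, because the fragments are much longer than the protein's footprint.

Start with GEM, which models the read distribution and motif together and can separate some neighbouring sites. Alternatively, run MACS2 with --call-summits on pooled replicates and use FIMO to find the best motif within 50 bp of each summit. Where there is one convincing match, use that as the coordinate. Keep peaks without a motif separate, since they may reflect indirect binding. Judge improvements using positions called without motif information, or the test becomes circular.

At the bench, shear to about 100 to 200 bp, checking by qPCR that enrichment survives. If extra sonication damages the epitope, finish the fragmentation with a titrated MNase digestion. Make libraries by adapter ligation, which keeps forward read starts left of the site and reverse starts right of it. On-bead Tn5 tagmentation (ChIPmentation) can mix the two and favour longer inserts, blurring positions. Use about 1.8 volumes of SPRI beads for cleanups before ligation so you retain short DNA. Paired 40 to 50 base reads are enough, and they let you call summits from only the fragments under about 150 bp. You can try this on existing libraries. Expect a modest gain, and little from extra depth alone.

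If you need positions within a few bases, or must separate sites less than about 100 bp apart, use ChIP-exo or ChIP-nexus. Both use lambda exonuclease to trim DNA up to the crosslinked protein while it is still on the beads. Your good enrichment makes you a strong candidate, and you keep the same antibody and chromatin preparation. The main costs are enzymes, adapters and a few trial runs. I'd pilot the simplified ChIP-exo 5.0 protocol on two replicates, with about 20 million reads each for a mammalian genome, and analyse them with ChExMix.

CUT&RUN is a good alternative when cells or sequencing funds are scarce. Its fragments under 120 bp give sharp peaks, although you would need to revalidate the antibody.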